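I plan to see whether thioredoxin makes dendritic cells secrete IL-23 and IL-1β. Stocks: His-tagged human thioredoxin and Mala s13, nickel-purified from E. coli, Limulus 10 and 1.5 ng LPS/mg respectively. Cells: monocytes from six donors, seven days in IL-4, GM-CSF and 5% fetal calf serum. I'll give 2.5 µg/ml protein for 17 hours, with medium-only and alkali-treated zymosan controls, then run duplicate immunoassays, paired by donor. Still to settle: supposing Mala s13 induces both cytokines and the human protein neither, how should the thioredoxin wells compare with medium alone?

Let's work out what reaches the cells. At 2.5 µg/ml, each roughly 13 kDa protein is at about 0.2 µM. Both come from E. coli, so we also have to count endotoxin. The human stock delivers 10 ng/mg × 0.0025 mg/ml, or 25 pg/ml LPS, and Mala s13 delivers about 4 pg/ml.

Could that lift the human wells above medium? Serum helps cells sense LPS, and fresh monocytes can respond to tens of picograms per millilitre. But after seven days in IL-4 and GM-CSF, we have dendritic cells with little CD14. Substantial IL-23 generally takes roughly nanograms per millilitre or more, and IL-1β release usually needs a second signal too. We might get a little IL-6 in a sensitive donor, but are unlikely to see much of either chosen cytokine.

Could LPS explain the Mala s13 response? That preparation carries nearly sevenfold less than the human one, so the contamination runs the wrong way. Seventeen hours is also enough for both cytokines to accumulate, with zymosan showing that the cells can respond.

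We should therefore expect human thioredoxin wells to match medium alone, at or near the detection limit for both IL-23 and IL-1β. Mala s13 wells should exceed their paired medium wells for both, by amounts that vary between donors.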